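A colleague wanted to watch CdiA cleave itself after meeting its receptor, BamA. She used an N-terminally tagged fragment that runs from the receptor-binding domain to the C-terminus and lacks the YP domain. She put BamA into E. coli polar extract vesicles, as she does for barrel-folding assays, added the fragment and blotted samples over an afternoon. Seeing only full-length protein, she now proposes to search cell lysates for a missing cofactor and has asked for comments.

Change the lipid before searching for a cofactor. Polar extract supports BamA's own folding activity, but CdiA appears to use BamA only as a dock and then insert itself. A blank blot is expected in extract even with healthy proteins. Nor is extract especially native, since it lacks lipopolysaccharide.

She should reconstitute BamA in DMPC (14:0 phosphatidylcholine) at about 600 lipids per protein and make empty liposomes alongside. She should then mix 2.5 µM BamA with 1 µM CdiA, freshly diluted from urea, and sample for four hours at a steady 25 °C. The fraction cleaved is cleaved/(cleaved + uncleaved) on the tag blot.

She may worry that a thin bilayer will admit CdiA without any receptor. That background is modest in DMPC, around a tenth, whereas BamA should bring cleavage to roughly 70% or more. A receptor-binding mutant should fall near background, and a cleavage-site mutant should stay intact.

She should not substitute whichever PC is in the freezer. Saturated C10 and C12 work less well, and longer or unsaturated chains should not be expected to work.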